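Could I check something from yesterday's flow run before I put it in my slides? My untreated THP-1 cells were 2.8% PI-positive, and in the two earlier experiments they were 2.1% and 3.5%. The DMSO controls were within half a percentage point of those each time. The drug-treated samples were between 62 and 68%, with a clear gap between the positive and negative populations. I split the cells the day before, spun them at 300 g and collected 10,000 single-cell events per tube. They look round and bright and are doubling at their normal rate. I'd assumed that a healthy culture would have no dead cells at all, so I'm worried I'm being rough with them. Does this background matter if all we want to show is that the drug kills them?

That background doesn't matter, and the data are fine for your slides. Healthy THP-1 cultures always contain a few dead cells, and 2 to 4% PI-positive is normal. Spinning at 300 g is standard, and nothing you describe suggests rough handling.

An increase to 62 to 68%, with well-separated populations and no appreciable DMSO effect, clearly shows that the drug kills them. Plot untreated, DMSO and drug side by side, with a point for each experiment and no background subtraction.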